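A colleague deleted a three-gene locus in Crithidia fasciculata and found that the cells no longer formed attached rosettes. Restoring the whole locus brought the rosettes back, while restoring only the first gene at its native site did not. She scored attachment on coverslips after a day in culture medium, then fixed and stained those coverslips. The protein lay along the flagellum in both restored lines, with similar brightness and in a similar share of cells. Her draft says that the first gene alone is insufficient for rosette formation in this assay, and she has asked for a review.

Her conclusion is sound. A failed rescue says something about a gene only if its protein was present where the phenotype was scored. That becomes a real worry when a line is validated in culture and then tested inside an insect. Even a construct at the native site can make protein in a flask and transcript in the gut, yet yield no detectable protein in gut cells. Such an experiment needs insect-derived cells stained beside a whole-locus control before anyone calls the gene insufficient.

Here, attachment and protein were measured on the same coverslips, so there was no change of environment between the check and the test. The protein was in the right place, at a level comparable to that in the line that rescued. The successful whole-locus restoration also ties the defect to the deleted region.

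She can keep the sentence as written, with no further validation. The figure should show the staining next to the rosette counts, and she can move on to asking which of the other two genes is also needed.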